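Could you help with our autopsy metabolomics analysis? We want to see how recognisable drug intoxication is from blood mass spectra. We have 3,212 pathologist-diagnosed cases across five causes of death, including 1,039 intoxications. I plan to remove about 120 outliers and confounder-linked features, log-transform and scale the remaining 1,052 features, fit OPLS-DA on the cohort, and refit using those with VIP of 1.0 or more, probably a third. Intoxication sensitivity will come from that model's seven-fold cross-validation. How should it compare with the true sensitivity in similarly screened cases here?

The main concern is that VIP selection sees every diagnosis before cross-validation, so held-out cases help choose their own predictors. OPLS-DA grew out of chemometrics on spectra with many correlated variables, and it relies on a few stable directions carrying the class information. Selecting features beforehand also assumes that no small group of samples determines the list. With a few dozen samples, that can fail badly.

These blood spectra should have the necessary properties. Metabolites covary, and about 3,090 cases remain, roughly 1,000 of them intoxications. Chance correlations with diagnosis will be only around 0.02. Withholding a seventh of the cases would mostly swap weak features near the VIP threshold, and keeping a third is mild selection. Inflating sensitivity by five percentage points would require those marginal features to rescue about 50 intoxications, which is unlikely in a model with few components. Outlier removal could also flatter performance, but it affects under 4% of cases, and the target population is screened likewise.

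The cross-validated sensitivity should therefore be close to the true value in similarly screened local cases. Any optimism is probably a point or two at most, within a rough sampling margin of three points. Repeating selection inside each fold should change little.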